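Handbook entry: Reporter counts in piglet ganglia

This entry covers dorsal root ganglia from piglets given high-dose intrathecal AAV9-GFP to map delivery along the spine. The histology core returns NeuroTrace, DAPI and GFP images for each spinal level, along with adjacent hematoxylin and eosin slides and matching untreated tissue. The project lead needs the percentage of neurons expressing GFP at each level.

A quick NeuroTrace-based count can understate delivery and overlook dead neurons.

1. Outline nucleated NeuroTrace neurons (N) with GFP hidden, so brightness cannot guide selection. Count positives (P), thresholding against untreated tissue.
2. Count unoutlined, nucleated GFP-positive neurons (A), because intense expressers can lack NeuroTrace.
3. Report 100 × (P + A)/(N + A) alongside 100 × P/N, since the adjustment is unvalidated and possibly minor.
4. Grade adjacent slides blind for satellite cell nodules, which can replace neurons. Wherever lesions occur, state that percentages refer to survivors.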